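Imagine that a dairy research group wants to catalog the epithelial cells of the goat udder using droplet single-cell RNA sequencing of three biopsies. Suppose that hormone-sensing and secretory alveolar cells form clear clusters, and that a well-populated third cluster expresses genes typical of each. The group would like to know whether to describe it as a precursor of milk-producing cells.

**What should be considered first, and does the cluster's size settle it?**

The barcodes may be doublets, each holding two cells. In adult mouse mammary epithelium, some similar clusters show doublet signatures at frequencies well beyond the loading estimate, which counts only chance encounters. Size therefore settles nothing. The pattern may or may not extend to goats, so the group should examine its own data.

**How is that done?**

Cluster each biopsy alone. Compare transcript and gene counts, search for cluster-specific markers, and score the cell cycle to recognize RNA-rich dividing cells. Run DoubletFinder, for which 20% expected, pN = 0.25 and pK tuned per biopsy are practical choices. Then calculate (A + B)/2, where A and B are the parents' mean normalized profiles. Correlate the cluster's mean with this mixture, using 0.99 as a working cutoff, and with A and B individually.

**What decides the outcome?**

Distinctive markers or singlet-level counts mean the cluster stays. When high counts, absent markers, concentrated calls and a mixture match coincide, discard it as putative doublets, then pool the biopsies and rescreen at 10%.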